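A plant breeder would naturally assume that a good resistance gene must improve a plant's overall disease score. Yet a gene can sharply cut both virus levels and yellowing while the leaves go on curling. The curling keeps the score high, and the protection looks feeble. One figure covering several things can be a poor witness to a change in any one of them.

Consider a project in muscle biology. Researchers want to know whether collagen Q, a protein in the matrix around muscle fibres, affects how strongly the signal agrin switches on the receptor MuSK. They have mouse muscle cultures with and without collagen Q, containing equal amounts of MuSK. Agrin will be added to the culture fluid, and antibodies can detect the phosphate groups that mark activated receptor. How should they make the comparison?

Breaking open the cells and dividing phosphorylated MuSK by total MuSK would create another overall score. Receptors on the surface can respond, as yellowing does. Those inside are beyond agrin's reach, but like the curling they still count.

There is a further twist, which no plant could have predicted. On the modest evidence available, cells without collagen Q display less of their MuSK, and activate that portion more strongly. The two changes almost cancel, making collagen Q seem irrelevant.

The breeder can separate symptoms by eye, but these researchers need a chemical tag. They should treat matching, unstimulated dishes with a form of biotin that cannot enter cells, retrieve the tagged proteins, and measure MuSK against a steady surface protein such as transferrin receptor. With both measurements scaled to normal cells, dividing the usual ratio by the surface level gives an index of activation per accessible receptor. They should publish that index together with the surface level and the overall ratio.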